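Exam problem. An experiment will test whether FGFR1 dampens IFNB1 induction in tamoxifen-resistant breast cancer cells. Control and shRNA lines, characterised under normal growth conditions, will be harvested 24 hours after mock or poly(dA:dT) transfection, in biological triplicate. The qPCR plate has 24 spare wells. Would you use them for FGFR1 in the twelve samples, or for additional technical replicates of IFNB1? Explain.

Expected answer. The design takes it on trust that a property established before treatment still holds afterwards. If treatment removes that property, the error is systematic, and repeated readings cannot reveal it. In this case the property is low FGFR1. Losing it could pull the IFNB1 responses together, making a suppressor appear inactive with convincingly small error bars.

The wells should go to FGFR1. Its silenced transcript can recover partly or fully during 24 hours of poly(dA:dT), even though control levels remain constant. Recovery is unexplained and isn't certain in any given line. Run the twelve samples in duplicate, and compare knockdown with control within each treatment. If depletion has largely vanished in the stimulated samples, withhold judgement on a null IFNB1 result and retest without RNA interference, using a knockout or an acute inhibitor.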